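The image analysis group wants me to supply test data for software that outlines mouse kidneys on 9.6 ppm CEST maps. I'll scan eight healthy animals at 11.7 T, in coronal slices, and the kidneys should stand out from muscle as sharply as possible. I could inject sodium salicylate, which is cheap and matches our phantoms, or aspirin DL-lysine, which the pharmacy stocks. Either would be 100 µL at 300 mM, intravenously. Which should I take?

This is a choice between a working molecule and something the body must first turn into it. It's tempting to count the additional reaction as pure loss, but that assumes that both go to the same places in the same amounts. A reaction lasting minutes costs little in an hour's experiment, and better access to the organ could more than repay it.

Aspirin fits that description, since blood and liver esterases promptly expose its phenolic proton. Matching our phantoms tells me nothing about access to the kidney. If I chose on that basis, I'd hand over fainter outlines, and the software might be blamed for missing them.

For this organ the direction is known, if only from limited data. Aspirin DL-lysine builds contrast sooner and reaches about 15%, while sodium salicylate manages about 5%. Its weaker hold on albumin might be why, but that remains a guess.

I'll take the aspirin salt, dissolving 98 mg/mL in sterile water just before use, and first check that the animals tolerate roughly 240 mg/kg of aspirin. After a B0 map, references and baselines, I'll inject and alternate ±9.6 ppm for 60–70 minutes, using 3 seconds of 6 µT saturation. I'll confirm that muscle stays near baseline, then export baseline-subtracted maps from the peak at 30–40 minutes.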